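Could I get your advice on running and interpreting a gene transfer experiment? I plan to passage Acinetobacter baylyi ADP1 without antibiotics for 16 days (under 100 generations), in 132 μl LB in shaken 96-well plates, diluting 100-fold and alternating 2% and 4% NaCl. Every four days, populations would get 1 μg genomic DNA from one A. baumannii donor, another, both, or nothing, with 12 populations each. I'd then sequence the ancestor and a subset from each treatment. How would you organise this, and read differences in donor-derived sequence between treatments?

The no-DNA populations give you the baseline for salt adaptation and spurious donor calls, so handle them identically, including a buffer addition. I'd randomise treatments across plates, leave blank wells between populations, and keep total DNA at 1 μg, using 0.5 μg of each donor in the mixture. Add it at dilution, since ADP1 is most competent as growth resumes, and keep the salt phase at each addition the same across treatments. Freeze samples every four days.

Could the cells lose competence and miss the later additions? That can happen with prolonged passaging, but a non-competent mutant would have to take over first. Starting at roughly one in 100,000 with a 5% advantage, it would reach only about 0.1% in 100 generations, and even a 10% advantage would leave it a minority. Your additions come earlier than that, so I wouldn't change the design for it.

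For sequencing, choose equal numbers of populations at random from each treatment, and grow them without added DNA first so that leftover donor material is cleared. Map against the recipient and both donors together, and call transfers from runs of donor-specific variants joined to recipient sequence and absent from the ancestor and controls. Where the donors are identical, leave the source unassigned.

Each population is one replicate. Compare the number of tracts, their total length and their frequencies, remembering that a rare neutral import will usually stay undetectable or be lost at dilution. The same region rising in independent populations suggests a benefit, which you can test by competition against the ancestor.

So run it as planned, and read treatment differences as differences in how much of each donor's DNA was integrated and then retained under your salt regime.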